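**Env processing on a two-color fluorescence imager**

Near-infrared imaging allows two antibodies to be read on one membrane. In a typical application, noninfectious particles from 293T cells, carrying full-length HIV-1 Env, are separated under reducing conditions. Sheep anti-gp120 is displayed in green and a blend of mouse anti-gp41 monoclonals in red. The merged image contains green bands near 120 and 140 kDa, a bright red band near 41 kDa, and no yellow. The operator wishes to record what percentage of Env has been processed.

The absence of yellow does not establish the absence of precursor. An anti-gp41 blend may recognize the free subunit and fail on gp160, however many antibodies it contains, and gp160 can run near 140 kDa. Counting both green bands as gp120 would then inflate cleavage by the whole share of the upper band. Regard that band as probable precursor and proceed as follows.

1. Perform the most informative test first. Confirm that the strain carries the epitope for 2F5, an antibody to the membrane-proximal external region (MPER), and probe a duplicate membrane at 2 µg/ml with an anti-human secondary. Include Env-free particles and known gp160.
2. Inspect that channel by itself, since a merge can hide weak signal. Faint specific staining at 140 kDa with none at 120 kDa supports precursor. Disregard a blank unless a similar quantity of control gp160 is visible.
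3. Denature and reduce an aliquot, digest it fully with PNGase F, and detect with anti-gp120. Glycoforms of gp120 converge near 60 kDa, whereas precursor adds a product near 90 kDa. Endo H is unsuitable because both species may end up near 90 kDa.
4. Probe further lanes with lectins at about 2 µg/ml. GNA tends to favor the mannose-rich upper band. AAL, which binds fucose, often favors the lower but may stain both. These patterns are only supporting evidence.
5. With the bands assigned, subtract background in the unsaturated green channel and calculate 100 × lower/(lower + upper). Keep red intensities out of the calculation.

If the tests agree, record a mixture of cleaved and uncleaved Env. The percentage is approximate because transfer, antibody binding and gp120 shedding all influence it, and pelleted samples may include Env on vesicles. The evidence for this detection failure is narrow and its cause unknown, so repeat the checks for each strain.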